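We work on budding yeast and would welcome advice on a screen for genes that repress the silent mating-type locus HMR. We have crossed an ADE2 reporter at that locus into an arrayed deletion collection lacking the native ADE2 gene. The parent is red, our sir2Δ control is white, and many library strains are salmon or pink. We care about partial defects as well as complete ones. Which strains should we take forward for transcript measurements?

I would start from growth on adenine-free medium. With the comparable ade6+ reporter in fission yeast, pigment identifies severe defects well, but partial growth is a considerably better pointer to silencing genes than partial colour. That may not carry over to HMR, so the plan includes a check.

Pin four replicates onto medium without adenine, plus a supplemented plate to reveal poor growers. Include the parent, sir2Δ and a mutant known to derepress your reporter mildly. Read the plates when that mild control pulls away from the parent. If it never does, this assay cannot resolve your partial defects.

Classify growth as vigorous, intermediate, just above parental or parental. Provisionally take both upper classes in full, even strains that stay red, and hold no places for salmon ones.

Now classify colour too, and compute the percentage of recognised silencing genes in each class, paying most attention to the intermediate ones. Keep growth as your criterion if its advantage holds, and lower the cutoff while recognised genes continue to turn up. Confirm the deletions by PCR, then measure native HMR transcripts in MATα strains with an unmodified locus.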